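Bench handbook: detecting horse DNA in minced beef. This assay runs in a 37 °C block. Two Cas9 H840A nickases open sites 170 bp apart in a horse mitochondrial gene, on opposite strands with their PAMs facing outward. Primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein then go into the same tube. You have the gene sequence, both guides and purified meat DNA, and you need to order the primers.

1. Start each primer with a 5′ tail containing the nicking site, which allows repeated copying.
2. Add the complement of the exposed non-target flap, from protospacer position 16 to position 1, the base farthest from the PAM. Its melting temperature (Tm) needs little attention, since 40–56 °C is acceptable.
3. **Continue into the DNA between the sites until this 3′ overhang alone has a nearest-neighbor Tm above 50 °C.** Expect 15–25 bases. Klenow apparently stalls at the opposite Cas9, so first-round strands lack the far flap sequence. Only the other primer's overhang can bind them, and gene 32 protein weakens that pairing.
4. Never approve a primer on its overall Tm. That counts about 16 bases with no partner at this stage, so copying may remain linear.
5. Preincubate the DNA with loaded Cas9 for 15 minutes. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein, four times the usual amount because genomic extracts contain long single-stranded regions.
6. Include a tube without Cas9, which should give no specific product.

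The threshold is empirical, so try several overhang lengths if you change enzymes or temperature.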